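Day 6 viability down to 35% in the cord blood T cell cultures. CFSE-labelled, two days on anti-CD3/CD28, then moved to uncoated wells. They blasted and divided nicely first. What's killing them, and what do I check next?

My best bet is cytokine withdrawal, assuming you didn't add any at transfer. Their own IL-2 production falls once stimulation stops, and cord blood blasts are particularly prone to apoptosis without support. Good early division makes CFSE toxicity unlikely. I'd consider these causes in order:

1. They have run out of survival cytokines. Expect shrinking cells in medium that is still pink. Add IL-2 at 50 to 100 IU/mL at transfer and replenish it every two days. If you want survival with less extra division, use IL-7 at 5 to 10 ng/mL.

2. They have outgrown the medium. This becomes the favourite if you already add IL-2, especially with yellow medium or counts above about 2 million per mL. Replate at 0.5 million per mL, count daily and split as needed.

3. The stimulation was too strong. Suspect activation-induced death if losses begin soon after transfer despite cytokines and space. Titrate the anti-CD3 coating across 0.5, 1 and 3 µg/mL, keeping anti-CD28 at 1 to 2 µg/mL.

Today, check the medium colour and cell density, and look under the microscope for contamination. If you need these cells, remove the dead ones over Ficoll and replate with IL-2, though the survivors will give biased division data.

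Next time, split one culture on day 2 into no cytokine, IL-2 and IL-7, each at your usual density and a quarter of it. Measure viability and absolute live counts daily through day 6, since percentages alone can mislead as dead cells accumulate. Rescue by cytokine points to withdrawal, while rescue by dilution points to crowding. If neither helps, reduce the anti-CD3 and try another serum lot and cord unit, ideally processed within 24 hours of collection.

If the experiment has to stay free of added cytokines, some death by day 6 is expected. Read it on day 4 or 5 instead, when the CFSE peaks will also be easier to separate from autofluorescence.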